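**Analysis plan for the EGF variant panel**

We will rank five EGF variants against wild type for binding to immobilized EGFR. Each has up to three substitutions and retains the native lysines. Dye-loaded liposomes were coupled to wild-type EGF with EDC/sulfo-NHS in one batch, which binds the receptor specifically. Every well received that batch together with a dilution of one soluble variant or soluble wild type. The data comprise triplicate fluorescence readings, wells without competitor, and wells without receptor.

Random coupling can distort a comparison when each variant is separately attached to liposomes, because loading and orientation may differ despite identical lysines. Here the variants stay in solution and compete against one validated conjugate, so its coupling is common to every curve. No retagging is needed.

We will subtract the receptor-free background, normalize to wells without competitor, and fit four-parameter logistic curves. We will rank variants by IC50 relative to soluble wild type, with confidence intervals. Curves that never reach half inhibition will yield a lower bound on IC50.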